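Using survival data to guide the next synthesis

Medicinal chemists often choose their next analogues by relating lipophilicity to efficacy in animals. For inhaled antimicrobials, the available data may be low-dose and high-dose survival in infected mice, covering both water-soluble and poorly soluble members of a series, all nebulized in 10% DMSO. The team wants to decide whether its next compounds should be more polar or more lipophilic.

Before fitting any trend, establish whether the solvent has distorted the ranking. Tentative evidence from silver complexes suggests that DMSO can largely eliminate soluble compounds' high-dose benefit. Uniform formulation could therefore steer synthesis away from good polar analogues.

Test the soluble members in water, with parallel DMSO bridging groups, above all at the high dose. Give each vehicle an infected sham and measure benefit against it. Estimate the difference in benefit between vehicles at each dose, with its confidence interval. Unless a meaningful difference is excluded, treat any lipophilicity trend as specific to its vehicle.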